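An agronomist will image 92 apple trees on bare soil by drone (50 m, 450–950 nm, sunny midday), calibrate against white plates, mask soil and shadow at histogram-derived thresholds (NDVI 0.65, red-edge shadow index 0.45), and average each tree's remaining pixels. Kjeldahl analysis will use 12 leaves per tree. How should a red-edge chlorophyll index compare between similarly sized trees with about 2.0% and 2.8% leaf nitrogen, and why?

Consider what a leaf brings to your flight. Over weeks, its nitrogen supply has set how much chlorophyll and photosynthetic protein it maintains. At midday it dissipates excess light, may partly close its stomata and shifts its chloroplasts. Those responses alter reflectance slightly within minutes, but its chlorophyll pool barely changes, and neighboring trees face the same sun. Once picked, it loses water but keeps essentially all its nitrogen, so with prompt drying, your Kjeldahl value describes the state you imaged.

Could your masks discard that leaf for being pale, or admit soil in its place? A sunlit apple leaf at 2.0% nitrogen is still green and absorbs most red light, giving an NDVI of roughly 0.75–0.85, against roughly 0.1–0.3 for bare soil. Your 0.65 cutoff should mainly remove soil and mixed edge pixels, which are only centimeters across at this height. The shadow threshold, also drawn from your own histograms, should leave mostly sunlit foliage. Losing a few of the palest pixels could narrow the contrast, but erasing it would require heavy, unequal misclassification, which is unlikely with similarly sized crowns.

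You should expect a higher red-edge chlorophyll index in the trees with 2.8% nitrogen. Their extra chlorophyll absorbs more light around 700–730 nm and pushes the red edge toward longer wavelengths, while near-infrared reflectance, governed mostly by structure, changes less. Near-infrared divided by red-edge reflectance, minus one, therefore rises, even where NDVI is nearly saturated. The rise need not match the 40% difference in nitrogen.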